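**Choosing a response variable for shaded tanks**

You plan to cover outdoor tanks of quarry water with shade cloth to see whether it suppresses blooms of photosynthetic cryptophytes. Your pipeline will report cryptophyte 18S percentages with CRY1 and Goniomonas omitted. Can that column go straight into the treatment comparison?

**Problem:** Algal genus names can dominate cryptophyte reads while pigmented cryptophytes are nearly absent. This occurs in spring reservoir metagenomes and could conceivably affect your tanks.

**Check:** Save Lugol-fixed water in darkness with each DNA sample. Settle it, then count and size plastid-bearing cryptophytes. Compare counts with filtered reads on six to eight dates from pre-bloom to post-bloom, as proportions of the same taxa and size range.

**Action:** If they agree, compare relative abundance using reads and occasional counts. If not, test the shading effect on counted biovolume.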